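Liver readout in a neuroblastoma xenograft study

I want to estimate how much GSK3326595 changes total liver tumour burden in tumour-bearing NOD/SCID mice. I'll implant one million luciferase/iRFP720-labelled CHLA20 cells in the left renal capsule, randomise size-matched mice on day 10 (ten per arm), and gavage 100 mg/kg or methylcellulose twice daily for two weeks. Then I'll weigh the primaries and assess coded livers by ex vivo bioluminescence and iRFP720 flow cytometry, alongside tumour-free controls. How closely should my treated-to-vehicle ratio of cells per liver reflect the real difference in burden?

Flow cytometry counts iRFP720-positive cells in dissociated liver, with tumour-free livers setting the gate. Bioluminescence gives a second estimate from the intact organ, although it also depends on ATP, luciferin access and tissue depth.

Dissociation loses cells, so absolute counts will be underestimates. However, with identical processing, both arms should lose a similar fraction, which cancels in the ratio. The drug could also change reporter output per cell, but a modest shift would barely alter the count of cells lying well above the gate. Far-red iRFP720 separates well from liver autofluorescence, and any major dimming would be visible in your flow data.

Your ratio should therefore reflect the real difference in burden well, provided counts are scaled to the whole liver and exceed the tumour-free background. Randomisation and coding protect against systematic bias, leaving variation between mice as the main limit on precision. Metastatic burdens often span severalfold or more, so analyse log counts and report the ratio with its confidence interval, using bioluminescence as corroboration.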